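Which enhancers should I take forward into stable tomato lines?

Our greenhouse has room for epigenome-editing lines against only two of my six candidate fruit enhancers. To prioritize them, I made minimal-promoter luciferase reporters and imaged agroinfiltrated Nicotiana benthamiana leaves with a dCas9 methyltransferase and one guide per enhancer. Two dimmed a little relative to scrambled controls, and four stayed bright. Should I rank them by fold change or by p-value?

Neither ranking is safe yet. The leaf may have methylated some reporters before your enzyme could, so the four unchanged candidates could include your most methylation-dependent enhancer.

Before committing greenhouse space, repeat the assay with dCas9 fused to the human TET1 catalytic domain. Use a middle guide and guides at both ends, one at a time, because the effect appears to stay near the binding site. Run those and a scrambled guide with active TET1, dead TET1 and plain dCas9.

Within leaves, work out R = (targeting/scrambled for active TET1) ÷ (targeting/scrambled for dead TET1), then test log R against zero across plants. Methylation helps an enhancer when R is below one and restrains it when R is above one. Discount shifts that the inactive proteins reproduce.

Support for host masking is narrow and indirect, so bisulfite sequence your own scrambled and targeted samples. A candidate whose methylation never moved remains untested. For saturated candidates, test methylation gain in Saccharomyces cerevisiae, although a negative there cannot exclude a response in plants.

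Then choose the two with the largest reproducible, enzyme-dependent effects in either direction.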